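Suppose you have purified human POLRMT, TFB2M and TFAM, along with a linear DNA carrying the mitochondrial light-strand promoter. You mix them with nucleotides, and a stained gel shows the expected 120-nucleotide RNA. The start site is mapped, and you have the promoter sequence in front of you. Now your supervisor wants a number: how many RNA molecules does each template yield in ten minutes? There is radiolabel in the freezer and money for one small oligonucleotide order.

Most people would start the RNA with a labeled dinucleotide or, seeing three identical opening bases, choose a trimer anchored on the first different base. Both choices disappoint. The dinucleotide slips or adds the +4 nucleotide early, making a dead end, and the anchored +2 to +4 trimer primes poorly. Order the RNA trinucleotide matching +1 to +3 and label its 5′ phosphate. Although it is a homopolymer, it extends efficiently and specifically. Supply it in excess with all four unlabeled NTPs. Your number, for primed RNA, is the run-off fraction of lane counts, including unused primer, times primer concentration, divided by template concentration.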